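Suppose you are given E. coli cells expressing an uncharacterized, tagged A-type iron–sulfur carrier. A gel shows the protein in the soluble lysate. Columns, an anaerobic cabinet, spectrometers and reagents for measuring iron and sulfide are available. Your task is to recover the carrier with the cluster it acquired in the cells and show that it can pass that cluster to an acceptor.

**1. Why not simply do everything in the cabinet?**

You could lose the protein. His-tagged mouse ISCA1 can precipitate without oxygen but keep a nearly full, transferable cluster in air, while ISCA2 purifies well anaerobically. Findings conflict across labs, so check your carrier by dividing one pellet between both atmospheres with identical buffers. Transfer assays, and clusters known to be oxygen-sensitive, still need the cabinet.

**2. Which measurement comes first, and why?**

Compare UV-visible spectra. Oxygen can turn [4Fe–4S] into [2Fe–2S] or shift a cluster between cysteines, so retained iron proves little. Any real spectral difference makes anaerobic purification the default.

**3. How do you decide otherwise?**

Given matching spectra, maximize moles of soluble monomer × occupancy / 2. For one [2Fe–2S] per dimer, occupancy is iron or sulfide per monomer, whichever is lower. If only the aerobic half is usable, establish the cluster type separately, for example by comparing induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy.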